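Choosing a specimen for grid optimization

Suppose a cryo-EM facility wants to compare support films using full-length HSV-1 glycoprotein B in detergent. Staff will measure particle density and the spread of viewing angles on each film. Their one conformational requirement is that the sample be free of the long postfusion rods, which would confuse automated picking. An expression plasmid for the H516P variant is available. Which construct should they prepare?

Use the H516P variant. This proline, like N511P, holds full-length, detergent-solubilized gB in an open, primed conformation, which makes it the wrong choice when a project requires the closed prefusion trimer. Such projects call for wild type, which is mostly closed, or the proline-free S392C/A527C disulfide.

The facility, however, needs only to exclude postfusion rods. H516P does that and supplies a uniform population whose density and orientations can be compared across films. Staff should purify one batch from the existing plasmid and apply it to every support.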